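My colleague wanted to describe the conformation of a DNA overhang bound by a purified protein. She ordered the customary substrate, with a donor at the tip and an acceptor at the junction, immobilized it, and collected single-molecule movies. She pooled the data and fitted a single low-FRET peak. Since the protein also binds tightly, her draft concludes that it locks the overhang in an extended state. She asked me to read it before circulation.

The measurement is reasonable, but the conclusion outruns it. Tight binding does not stop a complex from bending, and a tip can return to the duplex without coming close to the junction dye. Transfer follows E = 1/[1 + (r/R0)^6], where r is the distance between dyes and R0 is the Förster radius. With R0 around 5.4 nm, a tip resting on the duplex 7 nm from the acceptor would read below 0.2.

The essential revision is to compare acceptor positions. She should retain the tip donor and run the junction construct alongside two others, with acceptors approximately four and eight base pairs inside, keeping all conditions the same. Four or five base pairs move a label about 1.5 nm along the helix and almost to its other side, which can turn a slight ripple into an obvious excursion. Farther in is not always better.

Each construct needs its own bare and bound reference values. She should then examine hundreds of molecules individually, with frames of 100 ms or less, because pooling conceals short events. After reporting the dynamic fraction, she should compare distributions from the dynamic traces. The broadest reproducible range is the one for kinetics, while the highest FRET roughly marks the closest approach.

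Any excursions must also be tied to the bound complex. They should outlast removal of free protein and not vary with its concentration, and competitor DNA should not displace the protein. Values exceeding those of folded bare DNA would count against refolding, and labeling the protein would add confidence.

Her quiet traces do not prove that looping is hidden. Support for this approach comes from a single system in vitro, and dye behavior varies by site, so distances will be rough. For now, she should write, "No close approach between the labeled sites was detected at our time resolution; looping toward other sites remains possible."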